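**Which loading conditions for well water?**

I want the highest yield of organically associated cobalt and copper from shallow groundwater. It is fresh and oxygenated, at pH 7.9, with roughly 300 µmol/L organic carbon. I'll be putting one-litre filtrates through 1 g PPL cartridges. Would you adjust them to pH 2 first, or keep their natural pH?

**Best answer**

Either way, your harvest depends on adhesion. When the things being measured differ in stickiness, a whole class can go missing while the collected material looks fine. Blood cells labelled with a perfluorocarbon emulsion can show normal viability yet few monocytes, possibly because those cells cling to the culture plastic.

For you, the missing class would be the one that fails to cling. Organic ligands are mostly charged near pH 8, so they will probably carry much of their metal into the waste bottle, and you would underrate the organic pool.

In fresh river water, acidification sacrifices some complexes but retains about four times the carbon, giving four times the cobalt and double the copper. The copper advantage disappears at mid-estuarine salinity. Groundwater ligands may differ, so treat pH 2 as the likely winner and test it. Split one filtrate, bring half to pH 2 with trace-metal-grade HCl, extract both halves in replicate, and adopt acidification if the blank-corrected metal yields are higher.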